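A fermentation scientist naturally trusts an assay that recovers spiked peptide. Yet acid extraction can miss almost all the peptide shed by E. coli with weakened outer membranes, probably because vesicles enclose it. The freely dissolved spike never faces that obstacle.

A transporter biochemist may read partial inhibition as surviving activity in a chemically modified protein. In fact, too little reagent may have crossed the membrane to modify every copy, as adding detergent reveals. Both measurements depend on access as well as on the target.

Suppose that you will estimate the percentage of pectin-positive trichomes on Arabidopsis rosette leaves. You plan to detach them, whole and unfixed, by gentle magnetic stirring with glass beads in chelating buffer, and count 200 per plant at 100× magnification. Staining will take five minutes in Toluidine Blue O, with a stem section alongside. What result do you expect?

The control is exposed, while the specimen is enclosed. Whenever that happens, the control can succeed although most of the real target goes undetected.

| Role | Earlier cases | Here |
|---|---|---|
| Agent | Acid or modifying reagent | Dye |
| Obstacle | Probable vesicle, or cell membrane | Probably the undamaged cell |
| Easy control | Spiked peptide | Section |

Expect a well-coloured section and a falsely low percentage.

The remedy differs, because waiting replaces detergent. Vortexed trichomes mostly stain in five minutes, but stirred trichomes take about an hour, so early paleness does not establish missing pectin. Mix equal 20 µL volumes of rinsed suspension and 0.02% dye, and incubate for 60 minutes in darkness at room temperature. Keep pale cells in the denominator, and stain longer if they are common.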